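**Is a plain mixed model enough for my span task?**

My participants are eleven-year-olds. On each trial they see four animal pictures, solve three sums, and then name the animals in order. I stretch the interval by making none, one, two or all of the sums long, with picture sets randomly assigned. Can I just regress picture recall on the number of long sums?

Yes. Extra care is needed when children memorize the sums' answers, since multi-step answers are recalled worse and, in a fixed mix, tend to receive shorter delays. Your children memorize pictures shown before any arithmetic, so no memory item has a sum of its own.

Go ahead with a logistic mixed model containing a child intercept, picture position as a category and the number of long sums. Add session if you retested. A negative slope indicates forgetting from the added processing, covering both its duration and its interference.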